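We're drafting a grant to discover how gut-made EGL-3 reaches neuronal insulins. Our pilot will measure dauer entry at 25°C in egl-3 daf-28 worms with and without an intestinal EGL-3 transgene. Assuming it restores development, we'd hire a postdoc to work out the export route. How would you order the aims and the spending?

Make the first aim test whether the gut normally contributes. Here, even transgenes aimed at muscle, which ordinarily lacks EGL-3, give some rescue. Your pilot therefore can't establish a source, and promoter leak or local processing could explain it as well as export. Since labs' results vary, compare expression-confirmed neuronal, gut and muscle lines with their non-transgenic siblings. Next, attempt tissue-specific removal alongside single-copy rescue, an unproven approach here that redundancy could frustrate. Make the hire conditional on a native gut contribution and separate evidence of secretion.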